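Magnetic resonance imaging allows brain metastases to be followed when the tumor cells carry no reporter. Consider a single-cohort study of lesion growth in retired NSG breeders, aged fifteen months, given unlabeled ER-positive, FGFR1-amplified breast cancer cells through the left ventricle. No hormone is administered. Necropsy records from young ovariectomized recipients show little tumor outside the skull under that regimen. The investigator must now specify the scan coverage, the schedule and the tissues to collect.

Coverage should include the trunk. A head-only protocol seems economical, but it assumes that estrogen dependence travels unchanged with the cell line. In fact, an old host can permit widespread outgrowth of cells that need estradiol to grow at those sites in a young one. Removing the ovaries does not restore the restriction. A head coil will reveal none of this disease, and the resulting decline is easily mistaken for old age.

Acquire baseline images of the brain, chest and abdomen, then repeat them together over several months, counting lesions that enlarge. Work on the assumption that most or all mice will develop extracranial tumors. Set humane limits for that burden, and expect some brain series to be cut short by it, in addition to losing roughly a third of the cohort to aging. At necropsy, collect bones and viscera along with the brain, and have the sections read blind.

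This behavior is documented for very few lines. Scan and dissect a small aged group before committing the full cohort.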